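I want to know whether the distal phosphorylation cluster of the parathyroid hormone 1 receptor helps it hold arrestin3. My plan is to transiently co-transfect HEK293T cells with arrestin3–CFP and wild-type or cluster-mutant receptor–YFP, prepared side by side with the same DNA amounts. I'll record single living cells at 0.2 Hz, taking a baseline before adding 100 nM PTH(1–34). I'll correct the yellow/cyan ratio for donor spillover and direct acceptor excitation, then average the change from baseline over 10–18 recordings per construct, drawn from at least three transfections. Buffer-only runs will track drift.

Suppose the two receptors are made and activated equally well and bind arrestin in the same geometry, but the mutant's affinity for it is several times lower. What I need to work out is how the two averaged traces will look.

With geometry equal, our corrected signal follows the fraction of arrestin–CFP bound to receptor–YFP. Let's ask what else the ingredients do.

Excess CFP-tagged arrestin adds donor light without FRET, so expression ratio changes the amplitude in each cell. But we have equally expressed receptors and matched transfections, so this should mostly add scatter. Mimicking the affinity effect would take a sizeable systematic imbalance, which the initial CFP and directly excited YFP intensities would reveal.

Abundant arrestin can also drive binding towards saturation. Roughly, with a fourfold affinity loss, free arrestin equal to the wild-type dissociation constant gives 50% versus 20% occupancy, while ten times that gives 91% versus 71%. The gap narrows, but erasing it takes very high expression, so we should favour moderately bright cells.

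The illumination can bleach YFP, and tubing can adsorb peptide. However, both constructs share these effects, our buffer runs track drift, and 100 nM leaves some margin for loss.

We should see both ratios rise after PTH over tens of seconds to a few minutes, with the mutant settling at a clearly lower plateau. The reduction will probably be smaller than the fold change in affinity. The mutant needn't reach its plateau more slowly, since faster dissociation speeds equilibration, so amplitude is our main comparison.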